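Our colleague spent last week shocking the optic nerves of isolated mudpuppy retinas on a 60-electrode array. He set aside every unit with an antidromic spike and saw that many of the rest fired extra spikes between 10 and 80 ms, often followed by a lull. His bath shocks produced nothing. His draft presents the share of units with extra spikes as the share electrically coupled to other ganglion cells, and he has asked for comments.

He should withhold that estimate until he has tested the extra spikes and the lull separately under gap-junction blockade. Stimulating the nerve may itself make cells more excitable for a moment. Discarding antidromic units and shocking the bath leave that possibility intact, so his figure could be far too high.

In the next retinas, he should follow the same units through 100–200 shocks in control solution and again in 100 µM meclofenamic acid, choosing units above 1 Hz. Losing the lull will confirm drug action. Any extra spikes that persist cannot be counted as evidence of coupling. He should look specifically at units without antidromic spikes, since the slim salamander evidence for persistence does not single them out.

The lull is his more promising sign of feedback. If it also disappears under 100 µM picrotoxin and 1 µM strychnine, given without the first drug, he can propose a path through coupled amacrine cells. For persistent excitation, he may call altered intrinsic excitability plausible, while acknowledging incomplete blockade, excitatory transmission and efferent input as alternatives.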